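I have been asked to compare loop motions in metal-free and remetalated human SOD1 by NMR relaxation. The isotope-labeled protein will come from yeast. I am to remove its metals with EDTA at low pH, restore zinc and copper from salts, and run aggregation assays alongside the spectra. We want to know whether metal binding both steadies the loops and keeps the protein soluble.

Human SOD1 that goes through this stripping and reloading loses most of its free cysteine labeling. My two NMR tubes would therefore differ in more than metals, even if occupancy and activity looked perfect.

I need to save some untreated yeast protein as a third sample and measure metals and thiols in all three. For thiols, I will label with 5 kDa maleimide-PEG in SDS and compare gel shifts.

Metals do protect wild-type SOD1 at neutral pH without reductant. What needs testing is any resistance beyond that of untreated protein, which has been reported after reloading. If I see it, I will dialyze an aliquot thoroughly against 0.1 M sodium acetate with 10 mM EDTA at pH 3.8, confirm the metals are gone, and label again. Then I will repeat the same incubation beside my original metal-free stock.

Renewed aggregation would implicate the metals, though only in altered protein if labeling stays low. If only the original stock aggregates, I will give the spectrometer time to untreated and metal-free protein and report their occupancies.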